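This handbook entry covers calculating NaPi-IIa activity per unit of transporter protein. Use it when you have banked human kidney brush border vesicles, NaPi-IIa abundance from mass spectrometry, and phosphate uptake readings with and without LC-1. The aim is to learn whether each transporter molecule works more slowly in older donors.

Uptake readings sum several transporters. LC-1 silences NaPi-IIa, IIb and IIc together, wrongly crediting NaPi-IIa with roughly another 20–40% of sodium-dependent uptake.

1. Assay vehicle, BAY-767 and LC-1 in parallel, because BAY-767 selectively removes NaPi-IIa activity.
2. Subtract matching KCl readings from NaCl readings to exclude sodium-independent uptake.
3. Divide the vehicle-minus-BAY-767 difference by NaPi-IIa abundance, so that activity and protein describe the same transporter.
4. Record BAY-767 minus LC-1 as NaPi-IIb/c, and uptake surviving LC-1 as non-SLC34, so that changes in either are not blamed on NaPi-IIa.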